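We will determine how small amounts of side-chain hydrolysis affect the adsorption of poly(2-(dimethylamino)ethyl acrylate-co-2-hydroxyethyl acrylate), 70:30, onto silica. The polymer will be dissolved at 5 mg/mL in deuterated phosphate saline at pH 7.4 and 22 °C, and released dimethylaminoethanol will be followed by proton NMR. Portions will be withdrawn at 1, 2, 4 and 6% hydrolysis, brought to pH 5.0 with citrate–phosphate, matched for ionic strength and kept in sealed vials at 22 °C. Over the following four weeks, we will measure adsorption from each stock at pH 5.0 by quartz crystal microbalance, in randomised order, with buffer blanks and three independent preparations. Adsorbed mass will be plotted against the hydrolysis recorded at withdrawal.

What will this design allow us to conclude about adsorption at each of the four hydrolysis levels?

The design assumes that bringing each portion to pH 5.0 fixes its composition for four weeks. Acidification should slow hydrolysis considerably, but the esters remain in water at 22 °C, and the neighbouring protonated amine makes them unusually susceptible to attack. Sealing the vials does nothing to prevent this.

The size of the problem can be estimated. If the rate simply follows hydroxide concentration, moving from pH 7.4 to 5.0 slows it roughly 250-fold. Four weeks of storage then equals nearly three hours under the original conditions, leaving aside isotope effects. For such a labile ester, that could plausibly add hydrolysis on the scale of the one or two percentage points separating the samples. Any contribution from water or buffer catalysis would add more. I am unsure of the exact drift, but the design gives no grounds for treating it as negligible.

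Each cleavage removes a cationic group and leaves a carboxylic acid, partly ionised at pH 5.0, so further reaction changes the very property expected to govern binding to silica. The released dimethylaminoethanol also stays in the stock and could compete for the surface, although the much more abundant buffer cations should make that a minor effect. Matching ionic strength deals with differences in screening, and blanks account for the buffer response.

Neither measure reveals ageing of the polymer. Randomising the order prevents storage time from being systematically tied to one level, but it turns the drift into scatter around an upward shift in hydrolysis. Three independent preparations would all age similarly and could agree well while all being mislabelled. The nominal 1% sample is most vulnerable in relative terms.

As written, the study could compare stocks withdrawn at four stages and subsequently aged, and their rank order may survive. It could not confidently assign an adsorbed mass to 1, 2, 4 or 6% hydrolysis, or locate a threshold among them. I recommend staggering the preparations so that each portion is measured on the day it is acidified. The authors should also take an NMR spectrum of that portion at the time of the adsorption run and plot mass against this value.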